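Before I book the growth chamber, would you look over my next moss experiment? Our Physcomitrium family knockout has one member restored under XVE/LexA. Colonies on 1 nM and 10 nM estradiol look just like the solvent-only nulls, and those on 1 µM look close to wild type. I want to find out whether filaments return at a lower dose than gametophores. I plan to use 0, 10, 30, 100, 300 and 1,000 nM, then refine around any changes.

Your series is suitable. Doses need crowding below 1 nM when a line passes through its rescue stages there, but yours is still null at 10 nM and recovers at 1 µM, so its transitions lie within your planned range. Run it with equal solvent and wild-type controls. Score filaments at five days, move colonies to ammonium-free medium at the same doses, and score gametophores at four weeks. Then refine each transition with twofold steps and rank the two processes by the lowest dose that restores each.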